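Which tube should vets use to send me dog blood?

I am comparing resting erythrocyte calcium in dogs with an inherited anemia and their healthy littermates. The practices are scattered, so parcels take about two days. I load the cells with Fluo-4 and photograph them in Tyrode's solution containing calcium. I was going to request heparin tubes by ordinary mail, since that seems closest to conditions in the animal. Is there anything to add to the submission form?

I would request citrate-phosphate-dextrose-adenine (CPDA) tubes shipped at 4°C, and confirm that this works for dogs before recruiting.

Warm heparinized blood does not stay physiological for two days. The cells burn through their glucose, the plasma turns acidic and ATP falls, which probably weakens calcium export. They arrive leaky and look too bright in Tyrode's solution. Warm EDTA has the same problem. Citrate does bind plasma calcium, but that barely affects the resting signal once cells are back in calcium-containing buffer. Their condition on arrival appears to count for much more.

1. Ask the vet to fill the CPDA tube to its stated volume. A coagulation citrate tube will not do, because it has no glucose or adenine.
2. Have the whole blood refrigerated straight away and sent by fast chilled delivery, with padding between tubes and cold packs so nothing freezes. The added fuel gives some cover if the box warms.
3. Request blood from a healthy dog in each parcel, handled the same way.
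4. Wash and load in buffer with both glucose and calcium. The signal may overshoot when calcium returns, so follow it until it levels off and use that waiting time thereafter.
5. Calculate percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. An anemic dog can look normal if its worst cells have lysed.

The support for this is limited and comes from healthy human blood, and labs have had mixed results. To check it, measure affected and healthy dogs fresh, then after 24, 48 and 72 hours of chilled storage with intermittent shaking. Divide each result by the same dog's fresh result, and allow only delays whose drift is small relative to the difference you expect. Some membrane disorders worsen in the cold, so watch the affected dogs particularly. If their readings are unstable, have the owners bring them to you.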